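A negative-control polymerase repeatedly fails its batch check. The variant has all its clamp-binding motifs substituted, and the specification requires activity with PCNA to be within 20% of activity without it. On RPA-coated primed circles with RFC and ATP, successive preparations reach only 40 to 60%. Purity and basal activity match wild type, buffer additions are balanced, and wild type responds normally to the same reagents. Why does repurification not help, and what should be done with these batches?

The batches are probably good, and the specification is probably wrong. It assumes that a polymerase unable to bind PCNA will be unaffected by it, but clamp loading can inhibit such an enzyme, probably by making the primer end harder to reach. Wild type gains access by binding PCNA, whereas the variant meets an obstacle. Repurification cannot remove that competition. If yours is human Polη lacking all three PIP boxes, expect inhibition with monoubiquitinated PCNA too, since its ubiquitin-binding domain needs at least one PIP box to give stimulation.

Hold the batches while you test one alongside wild type:

1. Check for obstruction by RFC and PCNA, the likeliest cause. Compare polymerase alone, with PCNA, with RFC, and with both, keeping RPA and ATP constant. Inhibition that is strongest with both implicates loading. Then reduce RFC in twofold steps, and adopt the lowest level that fully stimulates wild type.

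2. Check whether the reference reaction omits the whole loading mix. RFC can compete for primer ends on its own, and ATP lowers free magnesium. If either reproduces the drop, include both in the reference so that only PCNA differs.

3. If inhibition persists at low RFC, test the loaded clamp itself. Load PCNA, remove free proteins and ATP by gel filtration, and compare with mock-loaded circles at equal DNA concentration. Remaining inhibition points to the clamp or RFC retained with it.

If inhibition tracks with these components, formally revise the specification and release the batches against it. Require basal activity comparable to wild type, reduced extension with PCNA if the drop persists against the matched reference, and clear wild-type stimulation in the same run. Set numerical limits from replicate verified preparations at fixed protein ratios, and tell users that activity below baseline is expected under these loading conditions.

If PCNA inhibits without RFC, keep the batches on hold and repeat with another PCNA lot and a direct binding assay, since obstruction by a loaded clamp would not explain that result.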